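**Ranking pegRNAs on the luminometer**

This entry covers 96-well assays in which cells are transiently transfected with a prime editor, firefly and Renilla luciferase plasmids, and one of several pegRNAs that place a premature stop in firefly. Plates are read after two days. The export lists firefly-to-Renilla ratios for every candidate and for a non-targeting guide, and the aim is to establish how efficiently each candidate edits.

1. Pair every pegRNA, in additional wells, with Cas9 H840A nickase lacking reverse transcriptase. Targeting alone can reduce reporter protein, which non-targeting wells miss and Renilla normalization cannot be trusted to remove.
2. Calculate background as 1 − (nickase ratio ÷ non-targeting ratio). Do this even when firefly mRNA is unchanged, because protein can fall while transcripts hold steady.
3. Deep-sequence the target from parallel wells, and rank candidates by the fraction of aligned reads carrying exactly the intended edit. Lost light includes any background, so it tends to exaggerate efficiency.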